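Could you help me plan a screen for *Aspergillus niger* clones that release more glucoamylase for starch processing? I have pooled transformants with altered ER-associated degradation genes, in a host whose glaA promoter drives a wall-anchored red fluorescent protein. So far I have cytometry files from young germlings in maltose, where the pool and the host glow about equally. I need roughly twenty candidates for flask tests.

Sort from older cultures, because degradation probably restricts output only when secretion is heavy, leaving good germlings looking ordinary. Follow secreted glucoamylase over several days and harvest pool and host once it climbs steeply. Convert the mycelium to protoplasts in about 1 M sorbitol and collect those brighter than the host, allowing generously for losses. If the distributions overlap, harvest later. In *Trichoderma*, a surface reporter stays sortable after wall digestion. Your species is an extrapolation, so check the signal against reporter-free protoplasts and confirm candidates by secreted activity.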